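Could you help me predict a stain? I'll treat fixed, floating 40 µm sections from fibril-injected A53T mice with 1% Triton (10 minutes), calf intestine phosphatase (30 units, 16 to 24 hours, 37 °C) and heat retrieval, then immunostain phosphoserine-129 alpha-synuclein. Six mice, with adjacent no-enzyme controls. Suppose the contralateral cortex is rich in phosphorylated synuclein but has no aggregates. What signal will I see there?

The outcome depends on whether the enzyme can reach the phosphate. In non-aggregated synuclein, serine 129 lies on a flexible, exposed tail, and calf intestine phosphatase can remove its phosphate even in fixed tissue. Dense aggregates tend to protect it, but your cortex has none.

The main concern is that abundant synuclein in an A53T mouse might outlast the digestion and leave staining that looks resistant. Capacity is unlikely to be limiting. Thirty units nominally turn over about 30 micromoles of a simple substrate per minute, whereas a section holds, roughly, picomoles of this epitope. Activity on fixed protein is far slower and other phosphoproteins compete, but the margin is enormous. Sixteen to 24 hours should also be ample for penetration into a permeabilised 40 µm section exposed on both faces. Substantial residue would more likely mean inhibited enzyme, so wash out PBS and use an alkaline Tris buffer with magnesium.

Because heat retrieval comes afterwards, it could in principle uncover sites that fixation hid from the enzyme. That would require much of a flexible, exposed tail to stay inaccessible overnight, so I would expect a faint residue at most. Heating cannot restore a phosphate that has been removed.

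You should see little or no specific signal in the enzyme-treated contralateral cortex. The adjacent no-enzyme sections, given the same warm incubation and retrieval, should show strong diffuse or finely punctate neuropil staining, probably with some labelled cell bodies and nuclei. Any true inclusions on the injected side should remain visible against a much cleaner background. If an even haze persists, or staining is strongest in the middle of the section's thickness, repeat with fresh enzyme before interpreting it as aggregation.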